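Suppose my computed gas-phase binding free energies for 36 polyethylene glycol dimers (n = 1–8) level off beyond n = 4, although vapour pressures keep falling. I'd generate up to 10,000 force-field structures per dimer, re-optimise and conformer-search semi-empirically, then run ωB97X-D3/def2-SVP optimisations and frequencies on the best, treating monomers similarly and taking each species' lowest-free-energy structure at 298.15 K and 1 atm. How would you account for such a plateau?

Vapour pressure reflects removing a molecule from a liquid, where every added unit is surrounded by neighbours. Dimerisation offers just one partner, and each PEG has only two hydroxyl donors however long it grows. By about n = 4, a monomer can fold and satisfy those donors itself, so association largely exchanges internal hydrogen bonds for intermolecular ones.

Using single structures omits conformational entropy, but this partly cancels between dimer and monomers. A residual tenfold imbalance in populated conformers is worth 1.4 kcal/mol. Hiding a trend of roughly 1 kcal/mol per unit over four units would need that imbalance to grow nearly a thousandfold in the dimer's favour, which is unlikely when association constrains the chains.

Missed minima could also weaken binding in the largest dimers, perhaps by roughly 1–3 kcal/mol after your second search. That could conceal a shallow slope, so check an independently seeded n = 8 search before calling the curve exactly flat.

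I would attribute the plateau mainly to self-solvation of the longer monomers. The number of hydrogen bonds gained stops growing, and extra dispersion contacts are offset by unfolding and lost entropy. Bulk cohesion keeps increasing with length, so falling vapour pressures are consistent with your result.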